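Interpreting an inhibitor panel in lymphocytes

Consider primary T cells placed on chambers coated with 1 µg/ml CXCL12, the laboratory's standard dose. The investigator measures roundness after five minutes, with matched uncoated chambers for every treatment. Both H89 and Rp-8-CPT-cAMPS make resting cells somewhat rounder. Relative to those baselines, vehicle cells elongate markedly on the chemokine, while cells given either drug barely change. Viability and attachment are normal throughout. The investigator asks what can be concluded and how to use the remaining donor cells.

Take the result as evidence that PKA contributes, and use the remaining cells to confirm it at the same chemokine dose. H89 acts at the ATP site and the Rp compound at the cAMP sites, so their agreement is hard to explain through a shared unintended target.

Extra work on stimulus strength is needed when H89 blocks a response but the Rp compound affects only resting cells. CXCL12 can raise cAMP even though its receptor couples to Gi, and that cAMP may outcompete the antagonist. One then reduces the ligand three- to fourfold before attributing anything to H89's poor selectivity. In the present example, however, the antagonist already blocks elongation on the standard coating. There is no failure to explain, and a weaker coating would consume cells without altering the conclusion. The matched baselines also show that the effect goes beyond rounding at rest.

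Because the evidence is pharmacological, ordinary confirmation still applies. Compare cell-permeant Ht31 (20 µM, one hour), which disrupts type II PKA anchoring, with its inactive control, and repeat the panel with other donors.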